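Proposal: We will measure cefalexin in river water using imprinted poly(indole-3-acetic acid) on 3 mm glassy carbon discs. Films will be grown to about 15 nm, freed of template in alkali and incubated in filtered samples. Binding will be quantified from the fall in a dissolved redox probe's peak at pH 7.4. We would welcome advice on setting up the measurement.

Review: You intend to detect an obstruction through its effect on a process that may have capacity to spare. Such a process can be badly impaired before its output declines. In smooth muscle, inhibiting a kinase pathway can reduce protein phosphorylation yet leave the maximal calcium response intact, probably because a little kinase suffices.

Your process is electron transfer through the film, and its output is a current capped by diffusion. Extraction opens pores and can halve the thickness. If the probe then reacts almost as fast as it arrives, bound drug will scarcely register, and contaminated water will look clean.

Please specify ferricyanide, because the emptied film still hinders it. Ferrocenedimethanol and hexaammineruthenium are also blocked before extraction, but miss rebinding afterwards, probably because they transfer electrons over longer distances and escape repulsion by the carboxylates. Extract for 30 minutes in stirred 0.1 M NaOH and read in 10 mM ferricyanide. Confirm that the peak recovers substantially while staying clearly below the bare value, then compare its fractional drop on rebinding with that of non-imprinted films.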